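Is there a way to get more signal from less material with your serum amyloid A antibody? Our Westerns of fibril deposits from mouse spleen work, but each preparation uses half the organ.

Yes, probably, and I'd start with better solubilization, since intact fibrils barely enter the gel.

- Homogenize 10 to 20 mg of spleen in saline, pellet it, and dissolve the deposits in 8 M urea with SDS sample buffer at room temperature. Save any water washes, as these extract fibrils.
- Run a Tris-Tricine gel and transfer briefly onto 0.2 µm PVDF, because AA protein is only about 8 kDa. A second membrane behind the first reveals any passing through.
- Incubate the primary overnight at 4°C and use a high-sensitivity ECL substrate.

Test the blotting changes on twofold dilutions of an existing preparation to see how little you need. If the signal stays weak, dissolve the pellet in formic acid and dry it before adding sample buffer.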